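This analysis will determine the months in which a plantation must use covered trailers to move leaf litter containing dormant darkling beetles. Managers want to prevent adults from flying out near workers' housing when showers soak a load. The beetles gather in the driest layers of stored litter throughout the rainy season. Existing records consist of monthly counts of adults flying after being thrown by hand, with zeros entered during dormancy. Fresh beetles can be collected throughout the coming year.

The covering schedule depends on whether dormant adults can take off, which the existing zeros cannot settle. Capable fliers may be wholly unresponsive to tossing yet fly to escape wetness, as they might from a soaked load. We will therefore base the schedule on new measurements.

1. We will set an earthen tile in a plastic tray and half cover it with water, leaving a wet top isolated from the walls. The wet surface supplies the motive to leave, and the surrounding water blocks departure on foot. Food and light will not be substituted, since dormant adults may disregard both.
2. A pilot will assign separate dormant groups to the tile or to tossing. As no standard observation period exists, we will set ours comfortably above the longest takeoff delay. That period, the water level and the hour of testing will then stay constant.
3. Each month until after arousal, about 20 randomly collected adults will go on the tile. Where confidence intervals require independent observations, they will be tested individually, since neighbours may set each other off.
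4. Outcomes will be coded as flew, remained or entered water. We will tabulate fliers over the total tested, keeping the old records separate.
5. If no beetle flies, we will verify the apparatus with active adults when available and try another escape stimulus. Muscle degeneration will be reported only if dissection confirms it.
6. Covers will be recommended for every month with flight in either test. Other months will be marked "flight not demonstrated," which alone will not justify open loads.

The method rests on qualitative evidence from a single tropical species, so the pilot also serves as our check that it works locally. Because it misses an unknown fraction of able beetles, the proportions will be treated as minimum estimates. They will not be used to predict flight distance.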